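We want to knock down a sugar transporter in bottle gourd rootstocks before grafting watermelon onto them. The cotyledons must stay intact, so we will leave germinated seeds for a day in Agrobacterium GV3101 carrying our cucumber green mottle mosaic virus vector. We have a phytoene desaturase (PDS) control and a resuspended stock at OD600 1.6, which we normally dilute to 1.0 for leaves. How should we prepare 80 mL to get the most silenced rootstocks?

A seed becomes a useful rootstock only if it survives in good condition and becomes silenced. At bacterial density d:

Yield(d) = usable fraction(d) × silenced fraction among usable seedlings(d).

Too few bacteria limit delivery. During a long soak, however, too many also reduce silencing, possibly through stress or defence responses, although the cause is unproven. Yield therefore has a peak, which lies near OD600 0.4 in bottle gourd. Using 1.0 can cost roughly three quarters of the silenced plants.

Dilution conserves bacteria, so stock volume = final volume × 0.4 / stock OD600. Here, 80 × 0.4 / 1.6 = 20 mL. Add 60 mL of 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Soak for one day without vacuum, wounding, surfactant or antioxidants, then sow.

Score PDS true-leaf bleaching at about three weeks against density-matched empty-vector plants, and confirm transporter knockdown by RT-qPCR at grafting age. Evidence for the exact optimum is limited, so check your cultivar's yield in replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0.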